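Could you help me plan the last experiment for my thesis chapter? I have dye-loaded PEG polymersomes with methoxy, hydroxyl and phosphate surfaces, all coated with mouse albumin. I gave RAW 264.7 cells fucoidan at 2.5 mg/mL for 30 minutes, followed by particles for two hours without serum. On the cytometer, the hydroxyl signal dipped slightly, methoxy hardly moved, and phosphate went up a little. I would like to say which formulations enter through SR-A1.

Readings like these arise from two effects that can pull in opposite directions. Fucoidan blocks scavenger receptors, but at your dose it can also increase uptake of protein-free polymersomes, for unknown reasons. Your unchanged methoxy signal could therefore contain real inhibition.

1. Add bare particles, which is the essential change. Each surface needs four conditions: bare with vehicle, bare with fucoidan, coated with vehicle and coated with fucoidan. Wash the cells and keep serum out so that bare particles stay bare. The enhancement rests on limited evidence and has no established correction factor, so you need your own measurement.
2. Titrate fucoidan on both forms. Inhibition may emerge only at saturation, making a low-dose negative uninformative.
3. Subtract the matching cell-only background. Within each biological replicate, calculate R = median fluorescence with fucoidan / median fluorescence with vehicle.
4. For each surface, test the interaction between coating and fucoidan on log fluorescence. You can summarize it as R(coated)/R(bare), but this assumes equal enhancement of both forms and is not a validated measure of receptor-mediated uptake.
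5. Read each coated result against its bare partner. If bare uptake climbs and coated uptake drops, that supports recognition of albumin. If bare uptake climbs and coated uptake holds steady, blockade may be masked. If they climb alike, you have no evidence of recognition.
6. Check viability and surface SR-A1 at your working dose.
7. Assess adsorbed albumin folding by circular dichroism, since a more polar surface does not necessarily preserve it better. Measure zeta potential too, especially for phosphate, because protein can raise uptake of anionic particles by shielding their charge.
8. Confirm any candidate with SR-A1 knockdown or a blocking antibody before naming the receptor in your chapter.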